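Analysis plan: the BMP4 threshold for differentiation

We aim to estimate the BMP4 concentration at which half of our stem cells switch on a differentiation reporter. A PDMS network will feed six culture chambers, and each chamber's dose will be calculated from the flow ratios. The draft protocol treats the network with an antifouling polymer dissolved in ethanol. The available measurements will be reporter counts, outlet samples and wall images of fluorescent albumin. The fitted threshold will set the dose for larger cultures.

Wall losses would inflate the threshold, and coating from ethanol can leave PDMS essentially unblocked. We will therefore treat the feed network with 0.5 wt% Lipidure-CM5206 in one volume of ethanol to nine of chloroform, under fume extraction, and dry it to stable weight. Swelling probably embeds the polymer, and protection survives ethanol cleaning and heat sterilisation.

Before fitting, we will require background-corrected albumin fluorescence clearly below that of untreated walls. Because performance with BMP4 is unestablished, we will measure its recovery through cell-free networks and fit responses against delivered concentrations.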